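A snail neuron alone in a dish depolarizes when given a nitric oxide donor. Inside its ganglion, it barely responds. The tissue makes its own nitric oxide, probably enough to saturate the response, and inhibiting that production lets the donor work again. In general, an input looks unimportant when the preparation already has it, or something equivalent, from another source.

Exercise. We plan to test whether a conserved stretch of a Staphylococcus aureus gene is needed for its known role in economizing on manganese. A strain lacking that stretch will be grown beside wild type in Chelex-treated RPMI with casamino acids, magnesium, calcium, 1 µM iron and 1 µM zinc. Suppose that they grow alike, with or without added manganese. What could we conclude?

Solution. Manganese corresponds to the donor, and the medium to the ganglion. The background supply is iron, which at 1 µM can rescue even a mutant that has lost this economizing function. It probably substitutes in enzymes, although that is untested. Equal growth therefore cannot show that the stretch is dispensable, since a useless gene could give the same result.

Unlike the ganglion, this source needs no inhibitor, because we add it ourselves. Omit manganese, iron and zinc, restoring only 1 mM MgCl₂ and 100 µM CaCl₂. Preculture overnight in this base, then dilute 1:100 into the base alone and with each metal separately at 1 µM. Include a full deletion to confirm that lost function is detectable. Since three metals are now missing, attribute any defect to manganese only after an independent test: the metal-binding protein calprotectin should produce it, while a variant unable to bind manganese should not.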